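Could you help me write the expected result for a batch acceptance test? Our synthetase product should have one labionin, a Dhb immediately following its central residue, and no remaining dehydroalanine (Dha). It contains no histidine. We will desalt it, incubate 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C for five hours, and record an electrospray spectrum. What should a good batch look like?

Your test has to allow for the fact that ring closure does two things. It consumes some reactive groups, and it changes the surroundings of any that remain. A survivor may look sheltered and yet react faster, probably because the ring pushes it partway toward the geometry it will have after reaction.

In your product the survivor is Dhb. If you specified "no adduct", reasoning that Dha is gone and Dhb is slow, you would be likely to throw away correctly made batches.

Expect a good batch to appear mostly as a single adduct, 78.01 Da heavier. Labionin formation can activate the Dhb beside its quaternary carbon so much that over 70% reacts in five hours, while the linear form shows no detectable reaction. Only one scaffold supports that number, so establish your own range before making it a limit.

Add a one-hour sample, where roughly a third should have reacted, and confirm that the same single adduct grows. Base acceptance on separate evidence: no +57.02 Da product with iodoacetamide, suppressed fragmentation within the rings, and labionin identified by hydrolysis, derivatization and LC-MS. Accept a batch that meets those criteria even when most of it takes up β-mercaptoethanol.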